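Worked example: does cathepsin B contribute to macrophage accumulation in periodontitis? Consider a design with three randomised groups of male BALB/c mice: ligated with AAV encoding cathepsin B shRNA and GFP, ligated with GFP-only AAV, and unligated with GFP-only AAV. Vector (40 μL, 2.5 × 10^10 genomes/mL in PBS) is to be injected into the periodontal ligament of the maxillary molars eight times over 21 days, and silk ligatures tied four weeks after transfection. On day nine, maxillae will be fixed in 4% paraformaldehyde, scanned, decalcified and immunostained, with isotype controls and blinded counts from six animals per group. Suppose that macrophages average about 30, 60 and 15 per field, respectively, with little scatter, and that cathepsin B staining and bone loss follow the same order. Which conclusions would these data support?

My first thought is that vector injection and immunostaining are most straightforward in soft tissue that accommodates fluid and needs little processing, whereas mouse periodontal ligament is a thin layer between mineralised surfaces. It cannot hold 40 μL, so much of each dose will spread into gingiva or leak out. That prevents me from assigning an effect to ligament cells specifically, but the question concerns the periodontium generally. Decalcification can also weaken antigens, yet all groups share the processing, and a clear fourfold range in counts suggests that staining works.

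Could eight injections, or GFP itself, raise cathepsin B and distort the baseline? They could, particularly as BALB/c mice can mount an immune response to GFP. However, every group receives the same injections and GFP vector, and acute needle injury has time to subside. To explain the results, this background would have to differ greatly between groups. The unligated value of 15 may exceed that of untouched mice, but it is the appropriate comparator for ligation.

I also notice that the GFP-only vector does not control for expressing a hairpin, and that fewer macrophages would themselves reduce cathepsin B staining. An off-target effect would have to halve macrophage numbers and protect bone, however, and nonspecific innate stimulation or toxicity would more likely worsen inflammation. Intended knockdown is the likelier explanation, although a scrambled control and a second hairpin would strengthen that attribution.

I would conclude that ligation increases macrophage accumulation, cathepsin B staining and bone loss, and that cathepsin B contributes to the accumulation and bone loss in this model. Knockdown halves the count from 60 to 30, removing about two thirds of the excess over the unligated level. The remainder could reflect incomplete knockdown or other pathways. These data do not distinguish recruitment from proliferation or survival, or show that the macrophage reduction is what protects bone.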